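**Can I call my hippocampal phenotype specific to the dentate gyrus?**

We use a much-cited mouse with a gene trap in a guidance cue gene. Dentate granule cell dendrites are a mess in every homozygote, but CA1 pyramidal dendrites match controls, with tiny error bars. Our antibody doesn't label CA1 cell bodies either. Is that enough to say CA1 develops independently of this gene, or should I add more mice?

**Best answer**

More of the same mice won't resolve this. Your trap probably leaves the coding exons intact, and any message that bypasses it could keep CA1 reproducibly normal while the dentate suffers.

You need a germline deletion. Find a floxed allele that wrecks the coding sequence early, put carrier males with Sox2-Cre females, breed Cre out while matching your background, and intercross. About a quarter of the pups should be null if they survive normally. Show that the protein is gone on a western with a validated antibody, then trace both regions beside age-matched trap mutants and wild types. Give heterozygotes their own column.

I wouldn't lean on that antibody result, either. Unlabeled somata are compatible with protein in dendrites, or with earlier expression. Try developmental single-cell data or whole-cell imaging of a tagged allele.

Your trap could turn out fine, as the evidence for leakiness sparing whole populations is narrow and largely inferred. Check for correctly spliced message and full-length protein while you breed, and limit your CA1 claim to this allele for now.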